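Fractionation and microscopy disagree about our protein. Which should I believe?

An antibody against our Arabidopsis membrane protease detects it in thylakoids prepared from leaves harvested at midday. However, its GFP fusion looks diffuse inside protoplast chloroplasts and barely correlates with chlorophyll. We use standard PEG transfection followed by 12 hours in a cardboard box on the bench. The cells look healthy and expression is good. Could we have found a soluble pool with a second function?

Your leaves were in daylight and your protoplasts were in a box, so remove that difference before proposing a second function. Without light, newly imported membrane protein can accumulate in the stroma because transfer to thylakoids stalls. A weaker proton motive force is the probable cause, but it has not been demonstrated.

The deciding experiment is one transfection incubated two ways. Resuspend the washed protoplasts in W5, place half under growth chamber lamps and half in darkness, and image after 12 hours at 22 °C. Match the plants' usual light level, since the ideal intensity is unknown. For overnight work, reverse the donors' 12-hour day and 12-hour night so that incubation coincides with their day, which improves cell health.

Both conditions need a co-transfected inner envelope marker, as low chlorophyll overlap alone cannot exclude the envelope. Both also need a soluble stromal control. Measure the fusion's Pearson correlation with chlorophyll and with the envelope marker in roughly 16 cells each, preferably after spectral unmixing. Thylakoid signal should give around 0.7 with chlorophyll, and stromal signal around zero. Envelope signal gives a low value with chlorophyll and a high one with its marker.

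Should the protease join chlorophyll only in light, with the stromal control remaining separate, base your assignment on the lit cells. Should the plates match, either is usable and the discrepancy lies elsewhere. That outcome is possible, since this requirement is known only for one overexpressed thylakoid protein and its truncations. Any claim of insertion needs biochemical support, such as carbonate extraction and protease protection.

For a quicker, less well supported check, give boxed cells five hours of light. Cycloheximide added at illumination helps separate relocation from fresh synthesis.

Save the box for mapping sorting signals, where it narrows the question to whether a construct stays in the envelope or enters the stroma. Follow up released constructs in light, because release does not guarantee thylakoid delivery.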